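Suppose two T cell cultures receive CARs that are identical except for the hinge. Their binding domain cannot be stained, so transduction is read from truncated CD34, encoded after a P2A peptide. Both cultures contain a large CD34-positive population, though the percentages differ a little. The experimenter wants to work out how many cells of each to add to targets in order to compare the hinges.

At steady state, a protein's abundance equals its production rate divided by its decay constant. A shared transcript links production of CAR and CD34, but leaves their decay separate. Equal CD34 therefore permits almost no CAR in one culture, mimicking an inferior hinge.

It follows that CAR needs its own measurement first. Both receptors contain CD3ζ, so western blot for that domain, identifying the CAR above the endogenous 16 kDa band by its absence from untransduced cells. Calculate CAR signal/(loading signal × CD34-positive fraction). Match cell doses by CD34 only when these rough estimates agree.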